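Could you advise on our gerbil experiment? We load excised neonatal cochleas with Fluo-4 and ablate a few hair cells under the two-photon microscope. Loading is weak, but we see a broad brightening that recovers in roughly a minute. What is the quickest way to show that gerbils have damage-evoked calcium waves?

Most people would reach for PPADS, but damaged mouse cochlea can brighten without indicator, and that signal also lasts about a minute and falls with PPADS. The evidence is limited, so check gerbils directly. Sham-load several littermates' cochleas without dye, since the effect is intermittent. Ablate them identically, matching turn, depth, wavelength, power and gain. Compare background-subtracted ΔF = F − F₀, using the 30 seconds before injury as baseline, because ratios exaggerate dim tissue. Claim calcium only where brightening follows loaded cells and clearly exceeds the dye-free response.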